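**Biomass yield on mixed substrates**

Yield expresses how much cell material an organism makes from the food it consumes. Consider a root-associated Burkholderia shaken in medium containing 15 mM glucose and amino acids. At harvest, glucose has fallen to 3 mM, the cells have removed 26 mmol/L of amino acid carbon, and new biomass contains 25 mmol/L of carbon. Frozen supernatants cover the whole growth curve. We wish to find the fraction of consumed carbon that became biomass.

The result depends chiefly on the denominator. Such bacteria can oxidize glucose to extracellular gluconate, which escapes the glucose assay with its six carbons intact. From about a third to nearly all of the supplied sugar may wait in this form until glucose runs low, even when no glucose dehydrogenase is annotated. That range rests on narrow evidence and varies with colony type, so each culture must be measured.

Quantify glucose, gluconate and any 2-ketogluconate in sterile medium and the supernatants by proton NMR with an internal standard. Call their sum S, in mM. Then, with all carbon in mmol/L:

Yield = new biomass carbon / {6 × [S(0) − S(harvest)] + amino acid carbon consumed}

Suppose the harvest sample holds 8 mM gluconate and no 2-ketogluconate. The pool has fallen from 15 to 11 mM, giving a yield of 25/(24 + 26) = 0.50. Glucose alone would give 25/(72 + 26) = 0.26, making the organism seem half as efficient. Without measurements of the acids, glucose loss supplies only an upper bound on sugar consumption, and hence a lower bound on yield.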